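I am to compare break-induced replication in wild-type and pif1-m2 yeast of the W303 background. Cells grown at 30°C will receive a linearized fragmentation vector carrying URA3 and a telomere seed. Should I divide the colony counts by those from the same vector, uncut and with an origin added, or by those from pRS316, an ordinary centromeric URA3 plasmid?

Either way, I am trusting a reference to ignore the very difference I am studying. If it responds, its response gets credited to the thing measured. Plant biologists meet this when the reductant meant to set a peroxide sensor's minimum instead oxidises it in some leaves, distorting comparisons between genotypes.

My vulnerable reference is the uncut vector, since it keeps the telomeric repeats and pif1-m2 is short of nuclear Pif1, which acts on such DNA. Fewer control colonies would make the mutant's repair look better than it is.

In S288C, such a circle can give no pif1-m2 transformants despite needing no repair, probably because of the seed. For W303 that is only a suspicion, so I will pilot both circles in both strains and look for a loss confined to the mutant with the seed-bearing one. My choice is pRS316, at 100 ng alongside 100 ng of linear vector for each preparation. Wild type gets it too, because changing the control shifts the efficiencies.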